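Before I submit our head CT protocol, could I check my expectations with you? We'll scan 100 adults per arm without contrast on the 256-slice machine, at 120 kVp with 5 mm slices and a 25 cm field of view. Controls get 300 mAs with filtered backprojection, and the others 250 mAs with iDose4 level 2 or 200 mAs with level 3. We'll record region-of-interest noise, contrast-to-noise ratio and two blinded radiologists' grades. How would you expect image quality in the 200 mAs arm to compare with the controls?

Starting at the tube, 200 mAs gives you two thirds as many photons as 300 mAs. The spectrum is unchanged at 120 kVp, so the attenuation difference between grey and white matter stays essentially the same. With filtered backprojection alone, noise would rise by the square root of 1.5, or about 22%.

Those photons then cross the skull, where heavy attenuation could leave so few that electronic noise and streaking become important. That would require something near photon starvation, which is unlikely in an adult head at 200 mAs with 5 mm slices. The posterior fossa will be the hardest region, but much of its artefact comes from beam hardening, which all your arms share.

Next, reconstruction has to remove about 18% of the noise to break even. The nominal reduction for iDose4 level 3 is roughly 23%, which puts your final noise at roughly 0.95 times the control value. The actual reduction depends somewhat on the kernel and anatomy, but a shortfall of several percentage points would still leave you near parity.

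Finally, the image becomes a standard deviation and a grade. Standard deviation leaves out noise texture, so strong iterative smoothing can improve the number while making subtle detail no easier to see. Level 3 is fairly mild, and I would not expect enough texture change to pull the radiologists' grades down appreciably.

I would expect the 200 mAs arm to look about as good as the controls, with similar or slightly lower noise, similar or slightly higher contrast-to-noise ratio, and comparable grades, at one third lower CTDIvol. That would support preserved image quality on your chosen measures, although it would not directly establish equal detection of subtle lesions.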